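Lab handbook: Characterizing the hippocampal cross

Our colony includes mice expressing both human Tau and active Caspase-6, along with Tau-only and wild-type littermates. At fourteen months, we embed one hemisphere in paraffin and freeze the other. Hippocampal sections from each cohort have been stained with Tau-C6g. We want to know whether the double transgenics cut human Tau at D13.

Decide this by denaturing western blot of the frozen hemisphere. In paraffin sections, Tau-C6g also labels wild-type brain, whose Tau lacks the epitope, so staining cannot establish cleavage.

1. Extract all three genotypes in RIPA with protease and phosphatase inhibitors. Wild-type lysate exposes unrelated bands.
2. Digest 200 ng recombinant human Tau with 330 ng active Caspase-6 at 37°C for one and four hours, keeping undigested controls. This supplies a known cleaved standard.
3. Similarly digest 100 µg of heat-cleared, acetone-precipitated human-Tau lysate in caspase buffer, because brain Tau may be harder to detect.
4. Run these beside 20 µg of each sample. Dilute Tau-C6g to detect only the digested form of the standard, and use a light-chain-specific secondary to avoid heavy chains.
5. Check digestion on parallel blots, where Tau12 should fade while total Tau persists.
6. Accept Tau-sized bands absent from wild-type and undigested recombinant lanes. Credit Caspase-6 only if they exceed Tau-only levels.

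Record blank lanes as inconclusive, since the antibody can miss cleaved brain Tau. Evidence is limited, and detection in vivo remains unproven.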